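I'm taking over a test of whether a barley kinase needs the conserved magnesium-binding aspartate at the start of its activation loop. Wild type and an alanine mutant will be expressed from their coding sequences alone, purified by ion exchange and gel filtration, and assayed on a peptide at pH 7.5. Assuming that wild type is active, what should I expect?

One construct per variant will decide a residue's importance, which makes me ask whether anything else on the protein could sway the result. In bacteria, an mCherry tag can make a fragment localise when it otherwise wouldn't, probably by pairing it up. Among kinases, a loop mutant can be active fused to maltose-binding protein and nearly inactive fused to GST, although wild type works both ways. That is why fusions need comparing before a residue is judged.

All of this requires an attached partner, and these proteins never have one, even during folding. Since the aspartate positions the magnesium needed for phosphate transfer, I expect little or no activity. I'll compare initial rates at equal molarity as planned, and attribute a loss to the substitution.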